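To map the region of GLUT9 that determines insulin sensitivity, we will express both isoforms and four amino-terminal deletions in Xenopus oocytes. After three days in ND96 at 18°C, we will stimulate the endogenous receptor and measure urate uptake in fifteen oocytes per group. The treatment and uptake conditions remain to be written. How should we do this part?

Comments: You will be ranking constructs through signalling machinery that belongs to the host. The bath can influence both that machinery and each construct's resting activity, so an apparent structural difference may depend on the solution.

Carrying on in ND96 would be natural, but its 2 mM K⁺ can mask severalfold responses, probably by curbing signalling, and can invert the isoforms' order. Removing K⁺ shifts their baselines unequally, so ratios alone could also implicate the wrong region.

1. Make isotonic K⁺-free medium by substituting NaCl for ND96's KCl.
2. Use it for 30 minutes with 1 μM insulin and 60 minutes of uptake at 25°C, checking linearity.
3. Repeat in ND96, giving each buffer untreated and water-injected controls.
4. Compare background-subtracted increments as well as fold changes before assigning sensitivity to any region.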